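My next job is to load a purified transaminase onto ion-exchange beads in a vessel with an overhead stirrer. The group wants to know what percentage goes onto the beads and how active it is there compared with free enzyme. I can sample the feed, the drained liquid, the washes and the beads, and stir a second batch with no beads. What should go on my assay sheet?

I could subtract final units from initial units, but that assumes every missing unit is sitting on a bead. For cation-tagged glycosyltransferases shaken hard with carboxylated cellulose at high loading, this gives about twice the yield, and half the effectiveness, found by following protein. Nothing in that establishes a gap for my stirred beads, so I need to check them myself. The second batch won't settle it, since a loss that depends on beads can't appear there.

I need protein and activity for the feed (P₀, A₀) and for the drained liquid plus washes (P₁, A₁). My protein blank will be buffer stirred with beads. I'll look for precipitate too, because it would pass for bound enzyme.

The two yields are 1 − P₁/P₀ and 1 − A₁/A₀. Assaying the washed beads under matching conditions gives A_obs, and effectiveness is A_obs/[(P₀ − P₁) × A₀/P₀].

If A₁/P₁ matches A₀/P₀, I can hand over either yield. If it is lower, the group gets both, with the activity figure labeled apparent and effectiveness explicitly calculated from bound protein.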